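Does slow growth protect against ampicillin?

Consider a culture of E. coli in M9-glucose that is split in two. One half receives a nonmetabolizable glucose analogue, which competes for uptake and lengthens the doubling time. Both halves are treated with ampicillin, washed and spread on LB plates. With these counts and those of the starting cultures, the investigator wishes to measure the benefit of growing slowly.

The conventional calculation divides one plate survival fraction by the other, assuming that plating losses cancel. They need not. Rapidly growing cells can emerge alive but wall-damaged, able to recover in familiar liquid yet unable to form colonies on rich agar. They may be undercounted some fiftyfold while slowed cells are counted almost fully, so a benefit of a few times can look like hundreds.

The remedy is a most probable number (MPN) count. Resuspend each washed sample to its original volume in the medium it was treated in, omitting only the antibiotic. Make three or more tenfold dilution series in that medium, long enough to end in sterile wells. Incubate until the pattern of turbidity is stable, which takes about six days at a five-hour doubling time. Convert the pattern with an MPN table and divide by a pretreatment MPN.

Alongside, plate every suspension and calculate the ratio of MPN to colony count. It should be near one before treatment. If the ratios afterward differ between conditions, report protection from MPN. The expected magnitude rests on little evidence beyond one strain and drug, so make this check for each condition, keeping plates wherever they agree.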